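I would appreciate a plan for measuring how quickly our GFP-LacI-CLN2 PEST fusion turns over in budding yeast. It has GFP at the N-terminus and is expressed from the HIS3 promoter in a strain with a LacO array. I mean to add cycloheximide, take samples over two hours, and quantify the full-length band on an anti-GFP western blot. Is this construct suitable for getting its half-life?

Yes, use it as it is. This fusion is a poor choice for imaging a LacO array, where it gives far fainter spots than stable GFP-LacI from a weak promoter at comparable background. Your readout is a full-length band, however, so spot brightness never enters the measurement, and the degron is part of what you are studying. Take a sample at time zero and sample closely at first. Keep the blot within its linear range, normalise to total protein, and fit an exponential decay. Report the half-life as ln 2 divided by the fitted rate constant.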